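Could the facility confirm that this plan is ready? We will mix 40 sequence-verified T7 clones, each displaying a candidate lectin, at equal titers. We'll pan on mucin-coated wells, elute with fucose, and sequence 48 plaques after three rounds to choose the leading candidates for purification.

A short selection read by sampling always makes us ask whether slow climbers have time to appear. If they start far below detection, a fixed cutoff makes them look like failures. T7 panning on glycans can yield only about 15-fold enrichment per round, so a clone at one in 10⁸ needs six or more rounds to become easy to pick.

That problem requires rarity, and each of your clones starts at 2.5%. Even one round at that rate would lift a lone binder above a quarter of the pool. Your plan is ready. Run the three rounds, sequence the 48 plaques, and purify the most frequent candidates for binding assays.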